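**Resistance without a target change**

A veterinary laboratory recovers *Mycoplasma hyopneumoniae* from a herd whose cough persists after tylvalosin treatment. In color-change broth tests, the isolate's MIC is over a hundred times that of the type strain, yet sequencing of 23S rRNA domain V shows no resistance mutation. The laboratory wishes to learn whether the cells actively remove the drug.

Most workers would repeat the MIC with 20 µg/mL reserpine, as for other mycoplasmas. In this species, that concentration impairs growth and can imitate pump inhibition. Use 5 µg/mL instead, which can lower a macrolide MIC several hundredfold without affecting multiplication. Because experience is limited to one lineage, verify that reserpine alone matches a solvent control in time to color change and in daily colony counts over 96 hours. Reduce the dose if it does not. Once growth matches, a reproducible MIC decrease of at least fourfold points to efflux.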